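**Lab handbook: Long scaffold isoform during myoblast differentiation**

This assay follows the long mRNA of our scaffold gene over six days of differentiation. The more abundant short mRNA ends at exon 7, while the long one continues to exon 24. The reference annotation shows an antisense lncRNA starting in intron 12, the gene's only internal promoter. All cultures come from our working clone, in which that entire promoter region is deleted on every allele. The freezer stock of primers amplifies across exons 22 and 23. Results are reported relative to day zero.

Use the stock primers. Distal assays become ambiguous when an internal antisense promoter also fires in the sense direction and its RNA splices onto the host's later exons, as at Trdn in mouse heart. The forward primer must then sit upstream of that promoter. Our clone lacks the promoter altogether, so it cannot make that RNA and the routine procedure applies.

1. **Record the clone and passage.** The choice of assay rests on this genotype, and differentiation often weakens with prolonged culture.
2. **Collect at least three independent differentiations, each with a day-zero sample.** Repeated wells from one culture do not capture variation between experiments.
3. **Extract RNA, treat it with DNase and check its integrity.** Uneven degradation can resemble a change in expression.
4. **Reverse transcribe equal amounts with one master mix.** This keeps cDNA yield comparable across days. Include a reaction without enzyme to reveal any signal from DNA.
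5. **Run a dilution series for each new primer batch.** The slope of Cq against log10 input gives the amplification factor, E = 10^(−1/slope), needed for the calculation.
6. **Amplify the target and two validated reference genes, alongside water controls.** Many common references shift as myoblasts fuse, so their stability must hold across all six days.
7. **Inspect melt curves and confirm product size once on a gel.** Primer dimers can inflate the signal when the target is scarce.
8. **Calculate Q = E^(day-zero Cq − sample Cq) for each assay.** Divide the target Q by the geometric mean of the reference values to correct for input.
9. **Report the normalised value as the fold change in long mRNA.** The short form ends well before the amplicon, and this clone has no internal start to supply those exons.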